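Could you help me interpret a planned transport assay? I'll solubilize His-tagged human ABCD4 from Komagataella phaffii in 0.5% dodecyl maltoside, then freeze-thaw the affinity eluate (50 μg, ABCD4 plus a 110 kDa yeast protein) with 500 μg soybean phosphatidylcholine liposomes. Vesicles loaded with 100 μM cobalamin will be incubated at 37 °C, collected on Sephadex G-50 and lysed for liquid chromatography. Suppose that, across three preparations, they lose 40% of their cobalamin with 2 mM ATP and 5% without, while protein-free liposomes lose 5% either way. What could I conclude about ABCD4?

Your readout is the cobalamin that still travels with the vesicles through G-50, so transport, leakage and release of bound cobalamin could all lower it. Leakage from residual dodecyl maltoside or badly inserted protein should occur without ATP too, yet those vesicles lose only 5%, just like protein-free ones. ATP alone also does nothing to the bare bilayer. The extra 35 percentage points therefore need both protein and nucleotide.

The 110 kDa yeast protein deserves a thought, since it may enter the same vesicles. To explain the result without ABCD4, it would have to export a bulky molecule of about 1.4 kDa, or open a correspondingly large pore, only when ATP is present. Being an ATPase would not suffice: a proton pump, for example, would not let cobalamin through. Yeasts have no known cobalamin transport system, whereas ABCD4 is an ABC transporter required for lysosomal cobalamin export. If ABCD4 were inactive, I would expect about 5% loss in both conditions.

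ATP might also release cobalamin that was merely bound to ABCD4. The amounts allow this in principle, since you have at most roughly 0.35 nmol of dimer and perhaps 0.1 to 0.3 nmol of trapped cobalamin. However, over a third of the signal would have to be bound tightly enough to survive gel filtration and incubation, which is unlikely for a transporter's transient substrate site. It would also tend to show as extra starting cobalamin relative to protein-free vesicles.

You could reasonably conclude that ABCD4 mediates ATP-dependent cobalamin efflux without needing LMBD1. Because ATP is added outside, the active molecules have their nucleotide-binding domains facing outward, so this corresponds to transport from lysosomal lumen to cytosol. An ATPase-dead Walker A mutant, purified identically with the same contaminant, would make the attribution firm, and I would expect it to lose about 5%.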